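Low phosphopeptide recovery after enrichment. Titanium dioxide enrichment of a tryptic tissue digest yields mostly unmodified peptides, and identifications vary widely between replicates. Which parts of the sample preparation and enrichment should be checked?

Check the loading conditions first, because acidic unmodified peptides bind titanium dioxide readily. Load in 80% acetonitrile, 5% TFA and 1 M glycolic acid, then wash with that buffer, with 80% acetonitrile and 1% TFA, and with 10% acetonitrile and 0.1% TFA. Next check the bead ratio, as excess beads reduce selectivity. Try 2, 4 and 8 mg per mg of measured peptide, resuspending before every aliquot.

Tissue contaminants come next. Lipids, nucleic acids, phosphate and EDTA interfere, so precipitate the protein with methanol and chloroform and desalt the digest on C18. Phosphates are also lost quickly after dissection, so snap-freeze at a consistent time and lyse in hot SDS or 8 M urea with phosphatase inhibitors. Keep digestion identical between samples.

Elute twice with 1 to 5% fresh ammonium hydroxide and acidify promptly. Confirm that the search allows phosphorylation on serine, threonine and tyrosine.

To locate the fault, enrich one pooled digest in triplicate with a casein digest spiked in, and run casein alone alongside. Failure of casein alone implicates the beads or buffers, failure only in tissue suggests contaminants, and good casein recovery with few tissue phosphopeptides points to tissue handling. Inject one eluate twice to gauge instrument variation. If selectivity stays below about 70%, switch to Fe-NTA enrichment.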